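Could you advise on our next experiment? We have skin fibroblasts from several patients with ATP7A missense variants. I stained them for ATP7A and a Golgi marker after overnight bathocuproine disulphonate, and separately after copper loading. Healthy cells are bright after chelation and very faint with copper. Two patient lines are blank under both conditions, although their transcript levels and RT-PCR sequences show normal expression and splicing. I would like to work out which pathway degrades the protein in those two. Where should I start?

Your healthy cells almost vanish in copper, and they still contain ATP7A. The protein has simply left the trans-Golgi network, where it was concentrated enough to see. A variant unable to gather there would look that way even after chelation. Given the normal RNA, that is my first suspicion, so hold off on degradation experiments.

First, mark both lines as unresolved. Then blot equal amounts of their total protein beside healthy and ATP7A-deleted fibroblasts, and normalise the specific band to a loading control. This measures abundance regardless of where the protein sat.

If the band matches the healthy one, there is no loss to explain, and you should study trafficking and retrieval. Use surface labelling or fractionation before saying where the protein resides.

If the band is reduced, instability becomes a reasonable explanation. Grow parallel flasks at 30 °C and 37 °C and run them together. Recovery in the cooler flask would support misfolding.

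Few such lines have been characterised, so let the blot decide for each of yours.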